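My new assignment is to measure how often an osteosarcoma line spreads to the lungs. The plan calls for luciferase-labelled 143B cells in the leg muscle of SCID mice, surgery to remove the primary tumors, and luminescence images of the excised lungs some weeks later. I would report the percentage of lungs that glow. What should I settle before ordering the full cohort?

I need to know what darkness means. With intramuscular A673 Ewing sarcoma, imaging misses microscopic lung metastases in BALB/c nudes, although the larger ones in athymic nudes glow in excised lungs. Labs differ on this, and whether it extends to my model is unsettled. If it does, my percentage will be too low.

I'll verify the cells' luminescence, then image, section and stain all lungs from ten untreated mice. Agreement, with several positives, lets me keep imaging with spot checks. If dark lungs contain tumor, I'll score the cohort on sections.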